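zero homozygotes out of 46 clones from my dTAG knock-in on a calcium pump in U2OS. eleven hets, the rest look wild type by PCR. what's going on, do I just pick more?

Don't just pick more, because zero is unsurprising at this efficiency. Eleven tagged alleles out of 92 is 12%, predicting fewer than one homozygote in 46 clones if alleles edit independently. U2OS is aneuploid, so a third copy would make the odds worse. You have no evidence of lethality yet.

1. Check that the tag is cytosolic and clear of functional motifs. SERCA2b has a luminal C-terminus, inaccessible to the degradation machinery, and PMCA b variants end in a PDZ-binding motif. For either, I'd favor the N-terminus.
2. Sequence the junctions and untagged alleles in your hets. Those alleles often carry indels, and a clone with one tagged allele and the rest null may already be usable.
3. Treat a few hets with 500 nM dTAGV-1 for 6 and 24 hours, then blot for the tag and pump without boiling the samples. Check localization too.
4. If the fusion behaves, retarget a good het with a second selection marker and a guide matching only the remaining alleles. Alternatively, restart with puromycin and blasticidin donors together and select for both. About 1 µM AZD7648 for 24 hours can boost knock-in, but check for large deletions.

Confirm loss of untagged protein, since double resistance doesn't exclude a third allele. If efficient retargeting always leaves a wild-type copy, suspect impaired pump function and move the tag.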